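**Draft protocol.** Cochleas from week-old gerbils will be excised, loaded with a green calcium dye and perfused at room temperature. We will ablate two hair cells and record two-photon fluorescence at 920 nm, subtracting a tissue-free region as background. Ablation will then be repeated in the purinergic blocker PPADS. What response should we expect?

**Comments.** The blank contains no specimen, so the specimen's own signal will be counted as target. Bacterial spores lacking dipicolinic acid can similarly look normal against buffer, because something else absorbs at the same wavelength.

Expect transient brightening that PPADS reduces, but it may overstate calcium. Damaged mouse cochlea can brighten without indicator, probably through cell shrinkage, and that minute-long signal is also PPADS-sensitive. Gerbil tissue may behave likewise, so timing and blockade won't settle the source.

1. Mock-load cochleas from several littermates without dye.
2. Ablate them identically, matching turn, depth, power and gain, with and without PPADS.
3. Attribute brightening to calcium only where it follows loaded cells and its ΔF clearly exceeds the dye-free response.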